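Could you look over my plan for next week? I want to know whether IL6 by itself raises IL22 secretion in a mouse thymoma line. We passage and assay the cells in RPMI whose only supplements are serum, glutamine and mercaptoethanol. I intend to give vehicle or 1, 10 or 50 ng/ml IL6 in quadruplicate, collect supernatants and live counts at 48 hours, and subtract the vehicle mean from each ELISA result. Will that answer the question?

Yes, it will. The time to worry about this comparison is when lymphocytes are kept alive with IL7. That cytokine can strengthen the IL22 response to IL6 while leaving vehicle wells nearly blank, so its contribution survives subtraction. Such cultures need washing and testing with and without it. Your line is both grown and assayed without added cytokines, so there is no maintenance IL7 to remove and no reason for a second arm.

Proceed as you proposed:

1. Seed equal numbers of viable cells from one healthy flask into all sixteen wells.
2. Add the IL6 dilutions, matching the volume and carrier protein in the vehicle wells.
3. Harvest at 48 hours, and dilute any supernatant that reads above the standard curve.
4. Calculate mean IL22 at each dose minus mean IL22 with vehicle. Use your live counts to check that a rise is more than an increase in cell number.
5. Repeat with separate passages.

You can report a reproducible increase as induction by IL6 in this line under your culture conditions.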